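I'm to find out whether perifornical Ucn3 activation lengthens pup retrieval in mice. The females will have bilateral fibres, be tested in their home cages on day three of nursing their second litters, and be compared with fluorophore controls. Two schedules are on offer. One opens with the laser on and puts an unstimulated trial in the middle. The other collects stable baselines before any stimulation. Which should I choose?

Baseline trials give practice, and practice can harden a new behaviour against interference. That is why I'd hesitate with virgins. Their first pup encounter, if unstimulated, can establish care that later Ucn3 activation fails to override, probably by teaching them to parent. A real effect gets hidden.

For that to distort my result, however, there must be inexperience to lose. These females have already reared a litter and are nursing another. No schedule could make my first trial their first encounter. If they resist stimulation, that is a finding about mothers.

I'll use the second schedule, recording baselines until latency is steady and then stimulating. Controls get identical trials and light, and I'll compare each group's change from baseline.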